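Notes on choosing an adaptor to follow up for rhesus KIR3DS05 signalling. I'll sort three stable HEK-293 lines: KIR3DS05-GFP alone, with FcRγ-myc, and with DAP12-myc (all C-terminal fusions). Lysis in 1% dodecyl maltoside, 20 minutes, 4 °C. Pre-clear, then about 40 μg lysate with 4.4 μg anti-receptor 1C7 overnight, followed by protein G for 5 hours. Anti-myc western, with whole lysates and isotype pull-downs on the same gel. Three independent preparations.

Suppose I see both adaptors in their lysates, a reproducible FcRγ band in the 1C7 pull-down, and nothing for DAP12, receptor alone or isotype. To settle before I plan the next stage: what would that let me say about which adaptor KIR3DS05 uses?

Let's start with the detergent, because these receptors hold their adaptors through charged residues inside the membrane, which is exactly what we are dissolving. Could dodecyl maltoside and an overnight incubation strip off DAP12? It is a mild detergent that generally preserves such assemblies, and the surviving FcRγ complex shows that our conditions can retain one. We could miss a weak interaction, but selective loss of a normal, stable DAP12 complex is unlikely. The tags sit on the cytoplasmic ends, away from the pairing surfaces, and both adaptors carry the same one.

Next come the antibody and beads. Could FcRγ stick to them directly? Despite its name, it has no immunoglobulin-binding domain, and the isotype pull-down tests for that stickiness. Antibody light chain can appear near 25 kDa, but reduced adaptors run well below it, and it would also show up in the receptor-only lane. Neither explains our band.

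Then we have sorting and capture. If FcRγ stabilizes the receptor, 1C7 may recover less receptor from the DAP12 line, making that blank lane less sensitive. However, we are pulling from whole lysate, so intracellular receptor is available too, and sorting for GFP should give us expressing cells. Turning a comparably strong association into nothing in three preparations would take a large shortfall. Reprobing the pull-downs for GFP would show this cheaply.

So we could say that KIR3DS05 associates with FcRγ, and not detectably with DAP12, in HEK-293 cells under these conditions. That makes FcRγ the adaptor to follow up. Whether it carries the signal is the next stage's question, which we can address by cross-linking the receptor and measuring activation with and without FcRγ in a signalling-competent cell, ideally followed by rhesus NK cells.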